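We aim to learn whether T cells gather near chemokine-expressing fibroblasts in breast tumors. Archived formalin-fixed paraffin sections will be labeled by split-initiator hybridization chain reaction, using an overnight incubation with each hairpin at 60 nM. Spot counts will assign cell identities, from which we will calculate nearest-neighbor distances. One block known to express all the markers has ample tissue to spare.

Before assigning identities, we will amplify adjacent sections of the spare block overnight at 6 and 60 nM, each with and without probes, under matched quenching and imaging. The routine concentration can produce false spots, and distances between mislabeled cells would be misleading however carefully calculated.

Will tenfold less hairpin suppress such spots and still detect our markers? Our best guess is yes for the abundant ones, with less confidence for scarce transcripts. We will build the distance maps from 6 nM staining provided genuine spots are retained and control counts drop or remain low.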